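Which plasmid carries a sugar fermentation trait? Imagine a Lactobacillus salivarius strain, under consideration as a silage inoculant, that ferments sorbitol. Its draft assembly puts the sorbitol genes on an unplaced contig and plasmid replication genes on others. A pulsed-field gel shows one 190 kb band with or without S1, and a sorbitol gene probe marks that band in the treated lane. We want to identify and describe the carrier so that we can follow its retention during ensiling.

A band forms from all the DNA that migrates to one position. Let plasmid A enter the gel untreated, and let B be a similarly sized circle held in the well until S1 opens it. The untreated band contains A, and the treated band contains A + B. A strain with A alone gives the same band positions. The sorbitol signal therefore fits either carrier, and a retention assay for A might follow the wrong molecule.

The alternatives differ in where the DNA lies before treatment. It follows that we should blot equally loaded lanes together with their wells, using the sorbitol probe and a unique probe for each candidate replicon. If the sorbitol signal moves with B's from the well onto A's band, there are two plasmids and the genes belong to B. If it follows A's pattern instead, they belong to A.

A's mobility does not establish its shape, since some circles also band untreated. One cut, far from any putative ends, does: a circle stays one full-length piece, while a linear molecule becomes two shorter pieces. Describe the carrier from that digest, and base the retention assay on the replicon whose signal matches the sorbitol probe's.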